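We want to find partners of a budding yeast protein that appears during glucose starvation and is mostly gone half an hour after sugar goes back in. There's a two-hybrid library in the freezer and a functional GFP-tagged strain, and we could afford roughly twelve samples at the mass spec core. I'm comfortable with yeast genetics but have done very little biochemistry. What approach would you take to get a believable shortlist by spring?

Use the GFP strain for affinity purification and mass spectrometry. A two-hybrid screen on glucose could destroy your bait and miss partners or modifications that exist only during starvation.

I would run four biological replicates each of starved tagged cells, starved cells expressing similar levels of free GFP, and tagged cells about five minutes after glucose returns. That last group may catch the removal machinery. If you only care about starvation partners, run six each of the first two.

Blot a time course to find peak expression. Then harvest about 500 OD units per sample by filtration and freeze immediately in liquid nitrogen, keeping glucose out of any washes. Cryogrind or bead-beat cold in 50 mM HEPES pH 7.5, 150 mM NaCl and 0.2% NP-40 with protease and phosphatase inhibitors. Clear, bind to 25 µl of GFP nanobody beads for an hour at 4°C, and wash four times, the last two without detergent. Ask the core for on-bead digestion and label-free quantification.

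Practise first, blotting pellet, input, unbound and bead fractions until you recover most of the bait intact. Starvation proteins often form granules, so spin more gently if yours pellets.

Shortlist proteins enriched in at least three replicates, at roughly fourfold and 5% FDR. Allow two months for samples and data, then test the best five to ten by reciprocal co-immunoprecipitation and deletion phenotypes. If you also retest pairs by two-hybrid, try plates with and without 75 µM MG-132, both containing 0.5% DMSO and 0.003% SDS for uptake. This can help only if the proteasome clears your protein, rather than the vacuole, so check by blot that the drug raises its level.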